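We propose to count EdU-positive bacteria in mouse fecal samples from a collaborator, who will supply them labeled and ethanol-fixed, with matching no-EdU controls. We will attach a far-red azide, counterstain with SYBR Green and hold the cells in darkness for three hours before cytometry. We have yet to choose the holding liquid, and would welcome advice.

Background fluorescence is the obvious concern, but the no-EdU controls will let you subtract it.

Hours in a possibly bare liquid also gave me pause, because cells can fail to respond when supplies are withdrawn. Retinal cells in fuel-free buffer, for instance, lose their nitric oxide response to red light. Likewise, live mouse fecal bacteria barely incorporate EdU in diluted supernatant, probably through undernourishment, and need it mixed 1:1 with reduced BHI broth to show their replication potential.

Such a shortage matters only while cells have work to do. Yours arrive fixed, with whatever EdU they incorporated already in their DNA, and the click reaction requires no metabolism. Wash them after clicking, counterstain, and hold them in ordinary filtered PBS.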